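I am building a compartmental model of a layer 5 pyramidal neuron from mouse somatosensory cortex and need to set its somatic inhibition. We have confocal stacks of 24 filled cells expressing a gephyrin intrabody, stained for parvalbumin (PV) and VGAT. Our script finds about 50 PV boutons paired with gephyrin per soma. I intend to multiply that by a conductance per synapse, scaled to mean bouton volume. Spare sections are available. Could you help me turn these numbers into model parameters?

Recount before you set any conductance. Roughly a fifth to a third of real somatic inhibitory synapses show no detectable gephyrin, and with a confocal intrabody about 60% of touching PV boutons can lack it. Gephyrin-positive boutons are also nearly twice as large, so your model would inherit too few synapses and an inflated mean volume.

Label spare sections for the fill, PV, VGAT and the GABA-A receptor α1 subunit. With gephyrin hidden, find every PV/VGAT bouton touching the soma, expecting around 125 in layer 5. Accept those with α1 between bouton and soma, setting distance limits against shifted-channel controls. Score gephyrin afterwards.

Take both number and volume from the receptor-confirmed set. Raw appositions include bystanders, and a fixed multiplier fails because the gephyrin-positive fraction varies between cells. Do not assign zero conductance to negative synapses, since undetected gephyrin does not establish silence.

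The evidence is limited and labs disagree, so examine some negative contacts by array tomography or serial electron microscopy before treating your count as absolute.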